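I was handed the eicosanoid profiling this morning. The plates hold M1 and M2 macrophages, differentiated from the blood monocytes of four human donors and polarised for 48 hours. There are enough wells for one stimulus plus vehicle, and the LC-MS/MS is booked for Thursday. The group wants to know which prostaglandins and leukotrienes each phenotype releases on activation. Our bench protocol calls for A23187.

I remember that brief ionophore treatment can underperform in polarised mouse bone marrow-derived macrophages, where three hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium is the better default, although labs' results vary and it needs checking locally. My cells come from human blood, however, and ionophore generally triggers human macrophages well. I have no reason to switch. I will give 2.5 µM A23187 for 15 minutes at 37 °C in calcium-containing buffer, quench in cold methanol with deuterated standards, and confirm induction against the solvent controls as usual.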